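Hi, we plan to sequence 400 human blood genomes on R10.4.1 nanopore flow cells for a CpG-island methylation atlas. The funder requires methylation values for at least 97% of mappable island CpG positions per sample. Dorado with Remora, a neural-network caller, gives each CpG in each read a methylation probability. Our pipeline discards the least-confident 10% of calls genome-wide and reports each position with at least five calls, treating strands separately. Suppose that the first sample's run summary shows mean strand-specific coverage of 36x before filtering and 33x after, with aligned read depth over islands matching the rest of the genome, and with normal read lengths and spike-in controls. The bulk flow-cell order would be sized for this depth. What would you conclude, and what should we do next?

At 33x per strand, a five-call minimum looks easy. If discarded calls were scattered randomly, almost no position would fail. But the summary measures average depth, while the funder counts island positions with surviving calls, and nobody has measured where the discards fall.

Could islands simply be undersequenced because they are GC-rich? Their aligned depth matches the rest of the genome, so I would drop that explanation. A generally poor library or caller also fits badly with normal read lengths and spike-ins, although those controls need not represent human island sequence.

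Suppose instead that confidence depends strongly on context. The pore senses several bases together, so closely spaced CpGs contribute overlapping signals, and the network may be unsure about certain dense motifs. Every read of a given strand presents the same motif. A genome-wide cutoff could then remove nearly all calls at that position while leaving aligned depth untouched, and the opposite strand cannot rescue it because you report them separately.

Is there enough discarded material for that to matter? From general knowledge, islands hold roughly 7% of human CpGs. Erasing 3% of their positions therefore takes about 0.2% of all calls, or just a fiftieth of your discards. That would fit invisibly within the fall from 36x to 33x.

Against this, a typical position must lose about nine calls in ten to fail, and many unmethylated islands may be called very confidently. I am fairly sure the losses will be uneven, but breaching your margin is only a plausible risk. It matters for the order because extra depth would do little for positions that are almost always rejected.

My conclusion is that sequencing yield is adequate and compliance is still unshown. Hold the order while you use this sample's existing data to count the fraction of all mappable island positions, per strand, with five retained calls, keeping positions with none in the denominator. If it comfortably exceeds 97%, order as planned. Otherwise, revise and validate the filtering threshold before sizing the purchase.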